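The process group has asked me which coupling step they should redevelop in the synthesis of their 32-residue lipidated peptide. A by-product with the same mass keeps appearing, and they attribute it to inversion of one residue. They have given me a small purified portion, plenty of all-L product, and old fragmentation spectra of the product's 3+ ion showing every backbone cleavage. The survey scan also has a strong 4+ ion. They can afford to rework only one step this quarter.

To name a coupling, I need the residue's position. Fragment masses will be identical, so I have to find it through intensities.

My biggest decision is the precursor. I am tempted to reuse the 3+ settings, since less mobile protons ought to preserve conformational differences. But 3+ can give a perfect ladder with no sign of the site, while 4+ reveals it. The reason is unknown, and those old spectra cannot establish suitability. With a scarce peptide of this kind I will isolate 4+. The supporting evidence is slim, so if the group has a known central epimer, I will compare charges on that first.

I will begin HCD at 20% normalised collision energy. Any tuning, within about 15–30%, will aim at contrast between the forms rather than brightness, and I expect contrast to fade towards 40%. I need about twenty spectra of each under identical conditions, plus an independent reference run.

Next I will match b and y ions within 10 ppm, keep their charges separate, and divide each intensity by the matched total. For each y²⁺ ion, I will calculate ΔI as by-product minus reference and run a t-test against replicate scatter. Reference against reference should sit near zero.

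Plotting ΔI along the chain, I will look for the strongest significant increase. At y(n), the cleavage follows residue 32 − n, making that residue and the preceding one my candidates. If it were y14, I would suspect 18 or 17 and report about three residues around them.

That still covers several couplings, so I will ask for the candidate epimers and compare their spectra and retention before recommending one step. I must also check purity, because all-L carryover weakens the change. If the plot is flat, I cannot clear any coupling, least of all those near the termini.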